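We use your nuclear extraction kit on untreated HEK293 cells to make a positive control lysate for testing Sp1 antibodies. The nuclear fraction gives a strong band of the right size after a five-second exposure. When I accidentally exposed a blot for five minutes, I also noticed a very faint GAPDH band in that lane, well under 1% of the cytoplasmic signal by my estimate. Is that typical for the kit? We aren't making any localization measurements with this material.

Yes, a trace of GAPDH is typical of nuclear extracts made this way, and well under 1% of the cytoplasmic signal indicates a good separation. A little cytoplasm usually stays with the nuclear pellet, and some GAPDH also resides in the nucleus. It is so abundant that an exposure 60 times longer than usual will readily reveal either.

Your strong Sp1 band at the right size is what matters for a positive control, so use the lysate as it is and keep the same protocol. Store it in single-use aliquots at −80 °C, since repeated thawing can degrade Sp1 and produce smaller bands that could be mistaken for poor antibody specificity.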